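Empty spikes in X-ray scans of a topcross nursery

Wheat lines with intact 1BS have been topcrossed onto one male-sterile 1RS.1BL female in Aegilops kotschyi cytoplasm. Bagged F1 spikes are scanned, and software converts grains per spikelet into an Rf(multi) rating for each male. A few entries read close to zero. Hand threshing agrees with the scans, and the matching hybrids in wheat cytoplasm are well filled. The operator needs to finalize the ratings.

Withhold those ratings. The counts are right, but a male with functional Rf(multi) can give a barren F1, even with fertile wheat-cytoplasm controls. The same single copy may restore normally after backcrossing.

Put 1RS.1BL maintainer pollen on the affected F1s, genotype the progeny, and scan bagged spikes from 1B + 1RS.1BL plants. Rate the allele functional if they match a single-dose check, at roughly 2 grains per spikelet. This behavior is sparsely documented, so verify each entry. Enter a negative rating only after additional backcrosses and a second tester also give sterility.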